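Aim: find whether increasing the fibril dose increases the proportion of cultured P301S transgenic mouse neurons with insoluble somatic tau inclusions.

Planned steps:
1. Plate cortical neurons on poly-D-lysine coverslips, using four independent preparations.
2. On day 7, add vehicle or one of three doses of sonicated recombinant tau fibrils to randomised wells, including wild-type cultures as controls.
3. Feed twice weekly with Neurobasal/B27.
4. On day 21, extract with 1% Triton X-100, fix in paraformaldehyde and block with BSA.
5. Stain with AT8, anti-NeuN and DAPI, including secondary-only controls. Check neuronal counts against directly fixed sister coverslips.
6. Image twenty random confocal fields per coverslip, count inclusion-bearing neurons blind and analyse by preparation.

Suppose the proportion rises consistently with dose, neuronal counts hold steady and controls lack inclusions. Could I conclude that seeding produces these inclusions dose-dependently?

The most obvious way to get a false dose response would be to count the added fibrils themselves, since they resist Triton and can stick to poly-D-lysine and cell surfaces. However, AT8 requires phosphorylation that ordinary bacterially produced tau lacks. Internalised seeds might acquire some phosphate, but that should also happen in the fibril-treated wild-type neurons, so their lack of inclusions argues strongly against this explanation.

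Extracting before fixation also does more than remove soluble tau. Triton can detach cells and wash out some NeuN, shrinking the denominator or selectively retaining neurons with inclusions. Fibril toxicity could distort the proportion in a similar way. Your directly fixed sister coverslips address this, because steady counts across doses and agreement with those sisters leave little room for substantial selective loss. Conversely, incomplete extraction could leave soluble or microtubule-bound phosphorylated tau, which paraformaldehyde would then fix in place. Vehicle-treated transgenic neurons express the same tau and undergo the same handling, so they should reveal any inclusions created that way.

Those vehicle wells also cover spontaneous aggregation over three weeks in Neurobasal/B27. Feeding gradually removes extracellular seeds, but the same schedule applies to every dose and should preserve their order. BSA is a suitable block for a phosphorylation-specific antibody, and the secondary-only controls address nonspecific secondary binding and autofluorescence. Tau-positive neurites crossing a cell body could resemble somatic inclusions, although confocal sectioning with NeuN and DAPI makes that unlikely to explain the whole trend. Triton resistance does not establish a particular filament structure, but it is a reasonable working definition of the insolubility you want to measure.

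I would go ahead as planned. With the results you describe, you could conclude that fibril seeding increases the proportion of P301S neurons bearing Triton-insoluble, AT8-positive somatic inclusions dose-dependently over the range tested. I am fairly confident in that reading, because the plausible risks from the seeds and the extraction are already controlled.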